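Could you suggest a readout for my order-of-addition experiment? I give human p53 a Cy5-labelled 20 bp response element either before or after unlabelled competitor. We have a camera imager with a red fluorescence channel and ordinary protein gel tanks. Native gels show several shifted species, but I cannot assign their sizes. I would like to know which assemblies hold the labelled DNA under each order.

Fix each reaction with 0.025% fresh glutaraldehyde for 20 minutes, add SDS buffer without heating, and run a 4–12% gel at 4°C. Photograph the Cy5, then stain for protein and superimpose the pictures. Although glutaraldehyde reacts poorly with duplex DNA, the probe can remain with fixed p53 in SDS. Fluorescence at the tetramer, near 260 kDa, and at its multiples therefore identifies the DNA carriers while giving the sizes your native gels lack. Run protein-only and probe-only controls alongside. The retained fraction is unknown, so avoid converting brightness into affinity.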